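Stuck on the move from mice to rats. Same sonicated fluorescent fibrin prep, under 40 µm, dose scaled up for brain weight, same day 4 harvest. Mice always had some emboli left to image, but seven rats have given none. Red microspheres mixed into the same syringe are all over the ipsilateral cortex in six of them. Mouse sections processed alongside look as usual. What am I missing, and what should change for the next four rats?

Your rats have probably cleared the fibrin before day 4. Clots this small can be gone from rat brain within a day, even though some persist for days in mice. The beads show that delivery worked in six rats (exclude the seventh), and the mouse sections validate your processing. Scaling the dose won't compensate for faster clearance.

Keep the prep and dose unchanged, perfuse two rats immediately after injection and two at about 3 hours, and compare fibrin counts per bead. The best window is uncertain, but 24 hours may well be empty too.

1. If fibrin appears early, clearance explains day 4. Harvest within hours, or use beads for extravasation over days. If you need fibrin at day 4, pilot larger, factor XIII crosslinked fragments, accepting more infarction.
2. If only beads appear early, suspect fibrin sticking or settling in the rat catheter. Precoat it with albumin and resuspend just before injecting.

Beforehand, run a dose through that catheter onto a slide. If plenty of fibrin emerges, empty early brains suggest very rapid lysis or passage straight through.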